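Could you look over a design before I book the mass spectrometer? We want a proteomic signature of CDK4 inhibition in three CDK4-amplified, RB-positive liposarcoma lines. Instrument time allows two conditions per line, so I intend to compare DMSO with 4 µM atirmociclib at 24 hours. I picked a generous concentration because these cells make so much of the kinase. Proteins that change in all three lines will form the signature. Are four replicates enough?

Four replicates is a reasonable start, but the concentration matters more. A day of atirmociclib lowers E2F-regulated proteins in RB-proficient prostate cancer cells, yet several are less suppressed at 4 µM than at lower doses. Your liposarcoma lines may or may not share that behaviour. If they do, genuine CDK4-responsive proteins could miss your cutoff. The drug also inhibits CDK6 and CDK9 in enzyme assays, and CDK2 and CDK1 more weakly, and if those activities are behind the recovery, your signature could include their effects too. Replication would fix neither problem.

Run this pilot, which needs no mass spectrometer time.

1. Treat all three lines for 24 hours with DMSO and with 0.1, 0.3, 1, 2 and 4 µM atirmociclib, in triplicate and with equal solvent throughout.

2. Add an RB-deficient line, to reveal effects that do not need RB, and a parallel series of the more selective inhibitor AU2-94.

3. Split every harvest. Fix and stain one part for DNA content, and blot the other for phospho-RB, cyclin B1, FOXM1 and TK1.

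4. Measure growth in matching cultures at each dose.

5. Normalise the bands for loading and plot them against concentration, without imposing a falling curve. Keep any band that strengthens again at the top, and see whether the replicates agree.

6. Plot the G1 and G2/M fractions alongside. A clean DNA profile is not enough to clear a dose, as the proteins can recover without a visible G2/M increase.

Send 4 µM samples for proteomics if the markers stay down in all three lines, G2/M does not increase and the RB-deficient line grows normally. If any of those tests fails, step down. A lower dose need not spare every other kinase, so use the AU2-94 blots to corroborate the marker changes, and book the run at a concentration that gives both marker suppression and G1 arrest in each line.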